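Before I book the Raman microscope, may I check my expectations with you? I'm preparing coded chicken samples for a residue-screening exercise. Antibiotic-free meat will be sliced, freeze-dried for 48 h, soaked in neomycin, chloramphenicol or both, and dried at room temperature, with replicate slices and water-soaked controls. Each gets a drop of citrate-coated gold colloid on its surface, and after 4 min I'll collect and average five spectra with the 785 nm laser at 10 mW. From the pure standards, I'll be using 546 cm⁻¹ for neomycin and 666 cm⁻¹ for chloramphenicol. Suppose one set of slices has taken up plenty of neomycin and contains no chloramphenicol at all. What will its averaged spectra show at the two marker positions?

The gold goes straight onto meat, so it will enhance whatever chicken components reach its surface too. Could those imitate your markers? The strongest contribution I'd expect is from purines such as hypoxanthine, around 725 to 735 cm⁻¹, well clear of both. Protein disulfides can contribute around 500 to 550 cm⁻¹, and guanine or carbon–sulfur vibrations near 660 cm⁻¹, so I wouldn't expect a perfectly flat baseline. To mislead you, though, that background would have to differ substantially between treated slices and controls. Your water-soaked slices share the same meat, soaking, drying and colloid, so they should show you much the same background, and the replicates will show how much it varies.

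With plenty of neomycin taken up, I'd therefore expect a band at about 546 cm⁻¹ that stands above the controls, while 666 cm⁻¹ stays around the control level, with no added chloramphenicol peak. Heights will vary between spots, which averaging five spectra helps to smooth. Read against your controls, that set should score as neomycin only, so go ahead and book.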